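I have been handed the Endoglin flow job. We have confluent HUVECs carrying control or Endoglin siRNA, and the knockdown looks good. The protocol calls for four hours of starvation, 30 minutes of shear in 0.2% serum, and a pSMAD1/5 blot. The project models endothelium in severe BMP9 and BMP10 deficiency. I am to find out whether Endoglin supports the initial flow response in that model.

Could the medium mislead me? It could if I were asking about normal vessels, because low serum leaves so little BMP9 and BMP10 that a co-receptor that captures them can look essential. For that question I would use unstarved cells in 20% serum, sampled at 30 minutes and 24 hours. Here, though, scarce ligand is the condition we mean to model, and only the initial response matters. I will run the protocol as written, compare knockdown with control under static and flow conditions, and report the result for ligand-deficient cells.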